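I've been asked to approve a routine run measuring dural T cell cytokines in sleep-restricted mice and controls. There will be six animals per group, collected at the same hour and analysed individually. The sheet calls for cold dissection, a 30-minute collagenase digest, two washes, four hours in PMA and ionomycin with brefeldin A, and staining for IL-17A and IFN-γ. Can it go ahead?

Reading down the steps, I see that cells get stripped from their surroundings just before we ask what they normally do. That assumes that they ignore the stripping, and cells often don't. I remember that merely detaching cultured cells with trypsin collapses the signal from a sensor for the signalling protein TC10, spoiling a screen before it starts.

Our equivalent is the digest, which may leave cells too strained to survive strong activation. I don't know that mechanism to be true, but poor viability is reported with this order in dura. With so few T cells per mouse, losses could bury a sleep effect in counting noise.

I'll amend the sheet so that each dura is stimulated in one piece and digested afterwards. It gets four hours at 37°C with 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin A, then 30 minutes with 2.5 mg/mL collagenase D and 125 µg/mL DNase I. Since the reported survival advantage has no number attached, I'll first run a few spare duras each way and record viability, live CD4+ counts and cytokine signal.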